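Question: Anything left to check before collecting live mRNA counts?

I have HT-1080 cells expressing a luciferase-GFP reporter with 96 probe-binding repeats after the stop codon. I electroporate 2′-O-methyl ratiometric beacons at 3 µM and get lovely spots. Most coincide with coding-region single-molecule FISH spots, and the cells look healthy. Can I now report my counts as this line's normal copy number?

Best answer: Your matching spots come from two labels on the same RNA pool, in cells that have already received probe. If loading enlarged that pool, they would match just as well.

That is a real risk at 3 µM. In susceptible lines, these beacons can raise target mRNA and protein within a day at about 1.6 µM and above. Treat your counts as potentially inflated.

Electroporate a series from 0.05 to 5 µM, plus a sample without probe. Compare each dose with that sample by quantitative RT-PCR and GFP flow cytometry, both at 24 hours and at your imaging time. The evidence is narrow, and earlier readouts may behave differently.

Fix parallel samples at 5 hours for FISH. Detect spots independently in three dimensions, then calculate matched/FISH spots and matched/beacon spots. Find where the first fraction levels off, using two-color FISH agreement as your benchmark.

Keep the lowest dose on that plateau with unchanged expression, probably 0.4-0.8 µM, and recount between 30 minutes and 5 hours after loading.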